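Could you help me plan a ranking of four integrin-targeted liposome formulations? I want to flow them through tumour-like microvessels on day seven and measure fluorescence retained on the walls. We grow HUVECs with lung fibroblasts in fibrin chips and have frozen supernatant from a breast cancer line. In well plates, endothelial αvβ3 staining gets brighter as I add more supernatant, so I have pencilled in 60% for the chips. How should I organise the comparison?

Bring the supernatant down to about one-third before ranking anything. Plates reward higher doses because a monolayer has no lumen to keep open. At half or more, you gain αvβ3 but distort the network, so liposome retention may mostly reflect which branches receive flow.

Remove added VEGF and FGF from all chips at 24 hours, since one-third is known to work on that schedule. At 48 hours, begin feeding one volume of supernatant to two of fresh medium, keeping other supplements at their normal final concentrations. Restore a 10 mm reservoir difference daily, alternating direction.

Support for this limit is qualitative and confined to one colorectal line, so first test one-fifth and one-third against matching cell-free blends. Include continued VEGF and FGF, with and without supernatant, because unconditioned networks can also perfuse that way. Adopt a condition that produces bulbous vessels with dependable flow.

For the ranking itself, confirm that 70 kDa dextran crosses each chip at about 168 hours. Then assign formulations randomly, include untargeted liposomes, and normalise retention to perfused wall area.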